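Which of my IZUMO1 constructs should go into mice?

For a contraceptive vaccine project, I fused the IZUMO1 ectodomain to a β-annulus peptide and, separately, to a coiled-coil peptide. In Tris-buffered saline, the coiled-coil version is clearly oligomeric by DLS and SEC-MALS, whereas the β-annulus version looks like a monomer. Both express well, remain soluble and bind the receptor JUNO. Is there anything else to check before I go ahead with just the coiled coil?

Your "monomer" was measured in dilute buffer both times, which may not reflect its behavior in tissue. Fusions with that profile can still boost antibody responses markedly, so test both versions against unfused ectodomain, keeping boundaries, dose and adjuvant identical. Beforehand, you could check whether it releases from immobilized JUNO slightly more slowly than unfused protein, or lingers longer in draining nodes over three days or more. Evidence for those readouts is slim, so immunize even if they show nothing. Size should veto it only if you need defined particles or oligomer-dependent epitopes.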